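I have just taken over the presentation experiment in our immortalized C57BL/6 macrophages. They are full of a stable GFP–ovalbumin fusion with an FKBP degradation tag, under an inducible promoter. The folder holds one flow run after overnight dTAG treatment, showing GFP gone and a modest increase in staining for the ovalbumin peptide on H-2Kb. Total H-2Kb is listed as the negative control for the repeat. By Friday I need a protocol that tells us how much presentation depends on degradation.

My first concern is that control. It assumes the new epitope only displaces other peptides on a fixed number of molecules. But class I needs peptide for export and stability, and there may not be enough to go around. If I destroy a large antigen pool at once, I could put extra H-2Kb on the surface. I would then reject a good experiment for failing its control. Normalizing would be no better, because I would shrink the induction by exactly the fold rise in H-2Kb.

So I need controls that this peptide should leave alone. I will stain H-2Db, which does not bind it, and treat parental macrophages in parallel. I also want cells with untagged fusion, where neither antigen nor presentation should respond. Every line gets vehicle and dTAG, and both class I antibodies must be allotype-specific.

Overnight may simply be too late, since the pool has emptied by then. I will collect at 30 minutes and at 1, 2, 4, 8 and 24 hours, recording GFP, specific complex and both totals.

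For analysis, I will subtract stained parental fluorescence from the complex signal and compute 100 × (1 − untreated/treated). The totals get their own plots.

I should settle the interpretation now. If H-2Kb alone rises, and only in the tagged line, I will read that as support for increased peptide supply. If parental cells respond, the drug is doing something independent of antigen. If both allotypes rise only in expressing cells, I must consider other epitopes or effects of target loss.

To separate old protein from new, I will wash out the inducer, verify the transcript drop and then degrade, comparing that with simultaneous induction and dTAG.

I will not promise an effect size. Rising totals rest on little evidence, and ours could stay flat if peptide supply is already saturating.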